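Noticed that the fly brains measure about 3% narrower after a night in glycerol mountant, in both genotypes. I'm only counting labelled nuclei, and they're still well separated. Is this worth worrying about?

No, carry on counting. A little shrinkage in glycerol mountant is normal, and it doesn't change the number of nuclei. Yours are still well separated and both genotypes are affected alike, so there's no reason to remount or apply a correction.

Just count the whole labelled population, or a region defined by anatomical landmarks, since a box of fixed size would take in slightly more tissue after shrinkage. Keep the time in mountant similar for both genotypes, and overnight is a good standard because it lets the brains equilibrate.

It would only matter if you later reported sizes or densities, as 3% along every axis is about 9% in volume.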